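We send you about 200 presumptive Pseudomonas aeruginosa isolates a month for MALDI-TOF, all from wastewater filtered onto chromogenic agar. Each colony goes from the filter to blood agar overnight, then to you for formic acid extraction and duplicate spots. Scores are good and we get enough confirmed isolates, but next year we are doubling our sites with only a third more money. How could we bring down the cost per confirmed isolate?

I would drop routine extraction and duplicate spots first. P. aeruginosa usually identifies well from a single direct smear with matrix, and your good scores suggest room to simplify. Doubling the sites on a third more money means cutting the cost per isolate by a third, and this could cover much of that.

Try it on 40 to 50 isolates alongside the current method, including mucoid and atypical ones. Keep the same species threshold (2.0 on a Bruker system), repeat failures with 1 µL of 70% formic acid on the spot, and reserve full extraction for any that still fail. If about 90% pass first time and the identifications agree, switch. Ask us to quote for 400 a month on that basis, in regular batches that fill the targets.

If your agar is RAPID'P. aeruginosa, restreak picks directly onto it, up to eight per plate, overnight at 41.5 °C. Send only those that regrow blue, green or brown. Many other species grow on the filter but fail on the agar itself, while nearly all P. aeruginosa regrow, so you could save roughly a quarter of your identifications. The saving may vary and may not apply to other media, so check one batch against blood agar first.

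Next, trim the subculture cost by streaking four to six isolates in sectors on each blood plate, watching for spreading growth. Well separated colonies may identify straight from the chromogenic plate, so you would only subculture confirmed ones. Include that in the trial, because dye and wastewater background can lower scores. Anything you freeze or test for susceptibility still needs a purity plate.

Then check your confirmation rate by site and colony appearance. If typical colonies confirm at 95% or better and you only need counts, send about one in ten plus all atypical ones, provided your method allows it. If you need a collection, send only your target number per sample and hold spares to replace failures. Three to five picks is a reasonable start, since extra colonies from one filter can be the same strain. If many picks prove to be other species, screen for growth at 42 °C first, which removes most P. fluorescens and P. putida.

Should that still leave you short, an in-house ecfX PCR on boiled colonies is worth costing if you already have a thermocycler. Include staff time, as it may not beat a single MALDI spot.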